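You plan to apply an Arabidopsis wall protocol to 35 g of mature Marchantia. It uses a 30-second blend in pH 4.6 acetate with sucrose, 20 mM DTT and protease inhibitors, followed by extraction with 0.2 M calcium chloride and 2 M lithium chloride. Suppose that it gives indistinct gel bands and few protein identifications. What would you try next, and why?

Model answer: Before the salts ever reach them, the proteins spend a long time in contact with everything else in the broken tissue. Poor recovery at the end of such a procedure can reflect chemistry at its beginning. Plant phenolics, once oxidized, couple to proteins, and listing an antioxidant in the recipe does not ensure that it functions at the chosen pH.

Mature Marchantia browns severely under these conditions. The probable reasons are phenolics held in the walls, abundant polyphenol oxidases and peroxidases, and the weakness of DTT in acid. A dark extract would support this diagnosis, whereas an ordinary total phenolic value would not exclude it. Blaming weak elution or too little tissue would waste another harvest.

I would start again with fresh thalli, because gel filtration does not rid an extract of the dark material. Before blending, I would supplement the buffer with 10 mM TCEP, which reduces effectively in acid, retain the 20 mM DTT, include about 1% polyvinylpolypyrrolidone and reset the pH to 4.6. The new extract should be light brown, and should show distinct, reproducible bands before it is submitted.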